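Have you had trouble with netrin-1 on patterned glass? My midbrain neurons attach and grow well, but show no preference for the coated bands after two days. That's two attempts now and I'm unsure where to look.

My best bet is that too little active netrin is staying on the glass. I'd check in this order:

1. Immunostain a cell-free patterned coverslip for netrin, fresh and after two days in medium. If bands are faint or smeared, precoat with poly-D-lysine and try a fresh aliquot at 10 to 20 µg/ml, keeping it wet.
2. If the bands are crisp, the background may be too permissive. Reduce any laminin, which can also alter netrin responses, and score at 18 to 24 hours, before neurites overgrow the pattern.
3. Only a subset may respond. Stain for DCC and, if you're after dopaminergic neurons, score TH-positive axons separately.

If there's still no preference, try five times your usual concentration with a matched control. Some cues need a heavy coat to hold cells on a band, though netrin may not. Failing that, test the netrin on dorsal spinal cord explants. Good outgrowth there would send me to midbrain explants beside netrin-secreting cells in collagen.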